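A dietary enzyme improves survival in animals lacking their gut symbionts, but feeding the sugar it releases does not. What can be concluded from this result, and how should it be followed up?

The result suggests that the enzyme's benefit comes from something other than supplying that sugar. For an enzyme attacking plant cell walls, the likeliest explanation is that it frees nutrients trapped inside cells. It could also reduce viscosity or remove a harmful substrate. It does not yet show that the symbionts normally do this job.

The sugar result is only informative if delivery was adequate. Free sugar may be avoided, consumed by microbes or harmful at high concentration, so test several doses around the amount the enzyme would release and confirm intake. The enzyme preparation could also simply be food, which heat-inactivated enzyme or, better, a catalytically inactive version would reveal. When dietary protein is locked inside cells the animal struggles to open, even a tiny dose of free protein may partly rescue survival, though this is less likely on diets rich in accessible protein.

I would next compare buffer, active enzyme, inactive enzyme, the same mass of an unrelated protein, sugar, and enzyme plus sugar in symbiont-free animals, with symbiotic animals as the benchmark. The combination shows whether the sugar itself does harm. Active versus inactive enzyme measures the benefit of catalysis, and unrelated protein versus buffer that of protein alone. Both protein controls may fall between buffer and active enzyme, so size groups for those smaller gaps. Confirm clearance by PCR, replicate across families and containers, and measure growth alongside survival.

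Then test the mechanism with diet that has been predigested and heated to destroy the enzyme, against equally heated untreated diet given the same amount of inactive enzyme. Rescue would show that changing the food is sufficient. If finely homogenised food or a nutrient supplement also rescues, and enzyme-fed animals pass fewer intact cells, nutrient access is well supported. Otherwise, test the larger breakdown products and a diet lacking the substrate.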